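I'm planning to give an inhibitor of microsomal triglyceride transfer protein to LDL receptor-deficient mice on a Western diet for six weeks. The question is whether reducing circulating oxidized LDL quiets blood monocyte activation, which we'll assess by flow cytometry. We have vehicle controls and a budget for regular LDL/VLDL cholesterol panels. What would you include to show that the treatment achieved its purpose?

Compare oxidized LDL per volume of plasma between your treated and control animals, and try that as your first criterion of success. The amount in circulation is the product of how much LDL there is and how oxidized it is, and a cholesterol panel addresses just the former.

The two can move in opposite directions. After a short course of 4APP, another secretion inhibitor, wild-type C57BL/6 mice have half the LDL/VLDL cholesterol, but their isolated LDL bears nearly double the oxidation per unit of protein. Their total therefore seems barely altered. That offset isn't established for your drug, six-week dosing or hyperlipidemic animals, so check it in your model.

Draw plasma with antioxidant present. Dilute equal volumes by the same factor, far enough that even the lipid-rich controls are in the linear range, since saturated wells report only oxidation per particle. Capture apoB, detect oxidized phospholipids with E06, and leave the result undivided by apoB. If the reduction is plainly smaller than the cholesterol reduction, stop using cholesterol to describe how much oxidized LDL you removed.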